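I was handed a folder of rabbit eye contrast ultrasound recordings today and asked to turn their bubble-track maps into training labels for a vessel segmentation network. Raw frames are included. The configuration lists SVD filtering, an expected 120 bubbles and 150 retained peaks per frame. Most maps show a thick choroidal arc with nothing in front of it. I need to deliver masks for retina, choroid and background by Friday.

My masks could teach the network that retina is background. Keeping 150 peaks sounds generous, but clutter and noise compete too, and dim retinal bubbles may never qualify. I'll rerun a recording with just that restriction lifted. If connected vessels rise above the vitreous background, the existing maps are incomplete.

I can't label the rerun either, because false localizations would become vessels. I'll register the frames, remove tissue clutter and subtract the vitreous intensity standard deviation, then localize unrestricted. I'll draw masks only once the layers separate and the vitreous is nearly clear.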